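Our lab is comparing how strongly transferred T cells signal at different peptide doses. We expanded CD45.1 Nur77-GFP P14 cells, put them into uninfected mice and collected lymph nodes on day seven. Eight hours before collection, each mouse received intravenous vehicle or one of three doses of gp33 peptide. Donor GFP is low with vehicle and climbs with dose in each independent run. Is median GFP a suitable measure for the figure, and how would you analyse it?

Best answer: Yes, median GFP suits this experiment.

There is a known concern with expanded reporter cells recovered after a week in chronically infected hosts. Stimulation could have happened at any point in that week, against a background of inflammation, and GFP can end up equal with and without cognate antigen. Such experiments should be judged by division-dye dilution against a parental-strain infection.

Your cells, however, met their peptide eight hours before collection. You are reading a fresh, timed signal, and the low vehicle values show that leftover GFP from culture is not hiding it. Eight hours is also too short for peptide-driven division to be informative, so the ordinary reporter analysis is the right one.

First, select live singlets, then CD8 cells, then CD45.1 donors. Use the same gates and detector settings for all samples in a run, and flag any with very few donor events.

Second, take the median donor GFP for each mouse, keeping node types separate if you collected several. Divide it by the average of the vehicle medians for the same node type and run. This gives fold induction.

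Third, look at the histograms. If they have two peaks, the median can jump as cells move from one to the other. In that case, also report the percentage above a threshold set on vehicle-treated donors, along with the brightness of those positive cells.

Fourth, plot every mouse against dose. Analyse log-transformed medians with dose as the factor of interest and run as a block, and give confidence intervals for the comparisons with vehicle. Count mice as your replicates, however many cells you acquired.

Finally, describe the result as dose-dependent TCR signalling at eight hours. Claims about killing or cytokine production would need their own assays, but your present data answer the question you asked.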